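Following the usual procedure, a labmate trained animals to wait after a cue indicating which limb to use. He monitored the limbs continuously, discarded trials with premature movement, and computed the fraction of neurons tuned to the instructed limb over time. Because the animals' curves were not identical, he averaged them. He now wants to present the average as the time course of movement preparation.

That average could label movement as preparation. Motion too small to abort a trial can still depend on the instruction, and any resulting tuning in one animal carries into the mean.

He should first classify the instruction from each animal's accepted motion traces, referenced before the cue. A cross-validated linear discriminant, tested against permuted labels across cue and delay, will do. He should then see which features of tuning persist in animals with uninformative motion and base his planning claims on those. Features confined to the others are possibly movement-related, though this evidence is correlational.

If the animals still disagree, he can fit demixed principal component analysis for each area, individually and pooled, with cross-validated regularization. He should retain pooled components whose time courses, concatenated across conditions, correlate with some component in every animal at an absolute value of at least 0.6. He can then reconstruct activity, retest tuning, try nearby cutoffs, and report what was discarded. This filter removes real individual differences and keeps shared artifacts, so it cannot replace the behavioral test.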